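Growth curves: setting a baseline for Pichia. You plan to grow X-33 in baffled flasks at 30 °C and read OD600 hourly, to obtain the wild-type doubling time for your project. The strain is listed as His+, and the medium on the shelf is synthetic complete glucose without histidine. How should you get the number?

Add histidine. X-33 grows more slowly in synthetic complete medium without it, despite the His+ label. Run replicate flasks of X-33 and its ancestor Y-11430, each with and without histidine. Fit ln(OD) against time during exponential growth, and divide ln(2) by the slope for the doubling time. If only X-33 improves, it has its own histidine limitation. Supplementing does not make it wild type, since it retains over 70 mutations from GS115. Use Y-11430 for the wild-type baseline, and report X-33 separately with its supplement stated.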